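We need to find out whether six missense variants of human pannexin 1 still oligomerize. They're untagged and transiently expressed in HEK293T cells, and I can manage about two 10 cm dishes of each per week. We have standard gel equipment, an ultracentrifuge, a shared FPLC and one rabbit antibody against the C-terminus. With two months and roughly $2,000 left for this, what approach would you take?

I'd use blue native westerns, which suit untagged protein and fit your budget. Solubilize half a dish in 1% DDM, clear at 100,000 g for 30 minutes and run 10 to 20 µg on 4-16% gels. Include wild type, mock-transfected cells and SDS-dissociated wild type. Score against the wild-type heptamer, since detergent distorts apparent mass.

Spend two weeks optimizing, then run three independent transfections with parallel SDS blots for expression. Harvest healthy cells, because caspases clip the C-terminus, and check that no variant alters your epitope.

Confirm abnormal variants by FPLC if you can borrow a Superose 6 column. Otherwise, use 5-20% sucrose gradients. Run the fractions on SDS blots, since your one antibody could miss a native heptamer while still detecting smaller species. If oligomers fall apart in DDM, crosslinking intact cells helps distinguish fragility from failed assembly. If the methods disagree, check for working channels by carbenoxolone-sensitive dye uptake.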